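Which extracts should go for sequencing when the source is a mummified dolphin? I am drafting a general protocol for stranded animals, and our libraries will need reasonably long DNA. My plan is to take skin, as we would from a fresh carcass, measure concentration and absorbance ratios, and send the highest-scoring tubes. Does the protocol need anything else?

In DNA from mummified dolphins, concentration does not predict fragment length. Skin gives the better yield and purity, so it will score well under your plan, yet frozen muscle gives the less fragmented DNA. Skin's harsher processing may be part of the reason.

Add a generous cut of muscle from below and behind the dorsal fin, frozen at −20 °C. Yields can be tiny, so you will want spares. Keep your skin as a fallback in 96% ethanol. Put every extract through a gel or automated electrophoresis, and don't fail one on absorbance ratios when it is under about 20 ng/µL.

The advantage is known from western Portuguese common dolphins with one column kit, and other labs' results vary. Before committing, preserve both tissues both ways from a few animals, use one digestion time throughout, and compare gels and a long cetacean-specific PCR. Unless that PCR favours another combination, write frozen muscle into the protocol and make measured integrity your selection rule.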